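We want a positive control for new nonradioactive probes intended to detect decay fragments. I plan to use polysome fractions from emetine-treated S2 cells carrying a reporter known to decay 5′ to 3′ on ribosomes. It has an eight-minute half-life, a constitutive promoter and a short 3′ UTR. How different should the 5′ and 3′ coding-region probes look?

Your control relies on a breakdown product being plentiful while its source is still being replenished. Even rapid turnover doesn't ensure that, since the pieces vanish as new whole molecules appear. With transcription running, both probes will mainly show the same full-length band, and you could reject a good 3′ probe as insensitive.

Make the control richer in fragments by stopping transcription for about one half-life before immobilising the ribosomes. Give actinomycin D at 5 µg/mL twenty minutes before harvest, leave it in, and add emetine to 100 µg/mL for the final ten. Total signal will fall, but the 3′ probe should now show shortened polysomal species more clearly, while the 5′ probe misses them. The size of the gain isn't well established, so also prepare cells with a shorter interval and with emetine alone, and keep the sample whose fragments stand out best.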